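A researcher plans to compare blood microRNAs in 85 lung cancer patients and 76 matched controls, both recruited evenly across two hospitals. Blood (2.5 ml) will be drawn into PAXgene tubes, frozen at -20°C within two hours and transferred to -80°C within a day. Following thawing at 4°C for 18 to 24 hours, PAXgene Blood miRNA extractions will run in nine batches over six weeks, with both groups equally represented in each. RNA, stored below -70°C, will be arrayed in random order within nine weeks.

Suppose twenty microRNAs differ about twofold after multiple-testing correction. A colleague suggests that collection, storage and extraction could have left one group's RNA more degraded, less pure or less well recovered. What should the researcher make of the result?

I'm looking for a step at which patients' blood would be treated differently from controls' blood, because losses shared by both groups won't readily create a twofold difference. At collection, PAXgene reagent lyses cells and stabilises RNA, leaving little opportunity for degradation or continued expression. Both hospitals supply both groups, so local habits should balance out.

I do pause over freezing within two hours, since these tubes are normally given at least two hours at room temperature for complete lysis. A short incubation could reduce yield. However, the long thaw gives further contact with the reagent, and the same schedule applies to everyone. To explain the result, incubation would have to differ systematically by group and halve the recovery of particular microRNAs relative to the rest. I see nothing suggesting that, and differences in overall yield are largely removed by equal RNA input and normalisation.

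Next I consider drift during extraction and storage. Batches can vary in purity and small-RNA recovery, but all nine contain both groups equally, so even a poor batch affects both sides. Nine weeks below -70°C should cause negligible decay, and random array order keeps storage time and assay drift from following diagnosis. These effects would mostly add scatter and make differences harder to detect. Comparing the usual yield, purity and integrity readings between groups would answer the colleague directly, and I expect them to be similar.

I would treat the twenty microRNAs as most likely real differences in whole blood between these patients and controls, worth validating in an independent cohort. They may reflect changes in blood cell populations, so I wouldn't claim that they come from the tumour, but unequal RNA handling is an unlikely explanation under this design.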